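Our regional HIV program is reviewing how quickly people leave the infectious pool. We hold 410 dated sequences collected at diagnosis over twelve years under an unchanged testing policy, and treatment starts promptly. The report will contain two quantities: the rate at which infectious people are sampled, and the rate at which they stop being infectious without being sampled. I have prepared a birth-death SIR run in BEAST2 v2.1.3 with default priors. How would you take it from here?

Go ahead with the run you have prepared. Your report needs only removal and sampling rates, which this model tends to estimate well.

I would advise differently if you needed the network's size or its per-pair transmission rate. Under those defaults, size can come out around five times too large and transmission around ten times too small, and I would cross-check them using approximate Bayesian computation with a tree-shape kernel. Neither enters your report, and the kernel approach is less accurate for the two rates that do.

First, inspect the alignment, retain one sequence per person, and verify the dates. Plot root-to-tip distance against collection time to confirm a clock signal.

Second, set your substitution and clock models, and record every prior along with the software version.

Third, launch three independent chains. After dropping burn-in, make sure their traces overlap and the relevant effective sample sizes exceed about 200, then pool them. Compare the posteriors with the priors to see how much the data contribute.

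Fourth, convert the output if necessary. Given a total rate of becoming uninfectious δ and a sampling proportion s, the sampling rate is sδ and the unsampled removal rate is (1 − s)δ. Do this draw by draw, then take medians and 95% credible intervals.

Fifth, generate a few alignments with known rates and dates like yours, and see whether the same configuration recovers them. That is worthwhile because the evidence on performance is narrow and other groups' experience varies.

Finally, write up both rates per year and state the assumptions. Your stable testing policy makes constant sampling plausible, and prompt treatment approximates the end of transmission at sampling. The model also treats everyone as mixing evenly and equates branching times with transmission times, so describe those as simplifications.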